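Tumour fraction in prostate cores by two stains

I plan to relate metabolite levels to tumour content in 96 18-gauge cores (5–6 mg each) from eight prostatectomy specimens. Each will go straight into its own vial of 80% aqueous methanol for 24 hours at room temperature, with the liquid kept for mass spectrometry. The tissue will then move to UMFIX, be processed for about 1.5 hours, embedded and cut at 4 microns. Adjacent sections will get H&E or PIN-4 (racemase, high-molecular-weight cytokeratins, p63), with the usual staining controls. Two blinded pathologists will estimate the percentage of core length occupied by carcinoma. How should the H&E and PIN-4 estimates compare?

The two estimates should agree closely, because sections 4 microns apart contain essentially the same length of carcinoma, and most prostate cancer is readily recognised on H&E.

That could fail if a day in aqueous methanol blurred the glands or destroyed the antigens. Loss of basal cell staining would matter most, since benign glands could then be scored as cancer. However, 80% methanol is itself a coagulating fixative, and it penetrates a core about a millimetre thick quickly. UMFIX is also methanol-based, so the extraction effectively starts the fixation early. Alcohol causes some shrinkage, but it preserves gland architecture and nucleoli and generally retains protein antigens well. Shrinkage affects both sections equally and largely cancels in a percentage of length. Benign glands in the cores will also provide an internal check on p63 and cytokeratin staining.

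The expectation of close agreement therefore holds. PIN-4 may resolve a few tiny or ambiguous foci, giving small differences in individual cores, but either stain should provide a suitable tumour fraction to relate to the metabolite levels.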